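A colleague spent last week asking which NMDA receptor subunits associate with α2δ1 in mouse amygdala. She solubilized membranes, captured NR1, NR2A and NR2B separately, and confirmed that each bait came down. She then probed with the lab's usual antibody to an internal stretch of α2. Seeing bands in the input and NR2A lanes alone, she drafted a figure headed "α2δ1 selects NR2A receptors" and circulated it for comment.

Rescore all three precipitates with an antibody to the α2 N terminus and another to δ1. An internal antibody can see the α2δ1 accompanying one subunit while missing that accompanying another, and none of her controls shows that each bound pool is detectable. The empty NR1 lane is itself a warning, because assembled NR2A receptors contain NR1.

She should divide each reduced eluate among three gradient gels, include input and IgG precipitate on each, and transfer to 0.2 µm PVDF. Each membrane gets one antibody, with the original kept as a supplement. Expect α2 at 140–150 kDa and δ1 far lower, at about 17 kDa without its sugars, so the secondary for δ1 should avoid IgG light chain.

A subunit counts as associated if N-terminal and δ1 signals both rise above IgG across repeats. It counts as undetected only if every probe stays negative.

The evidence for this discrepancy is narrow, and masking by sugars is unproven. She can check by loading equal N-terminal signals and seeing whether the internal signal still differs. The heading should wait.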